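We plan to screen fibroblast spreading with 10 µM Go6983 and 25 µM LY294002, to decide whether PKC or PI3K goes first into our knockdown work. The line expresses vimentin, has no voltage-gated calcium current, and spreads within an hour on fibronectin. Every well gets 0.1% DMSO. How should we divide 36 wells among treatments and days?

Solvent effects are the usual worry, but your DMSO is matched throughout. More interesting is that one drug stands for each kinase, since a compound acting on another contributor lends its nominal target undeserved importance. These two both reportedly affect L-type calcium channels, which is probably why they stop bone cells elongating. Where that is possible, some wells should go to channel blockers before any go to extra replicates.

That route needs functional L-type channels, though, and a line without voltage-gated calcium current has none. Nifedipine and diltiazem arms would have no channel activity to test.

Use the ordinary layout, with vehicle and both drugs in four wells each on three separate days. Average the wells within each day, treat days as your replicates, and take the more convincing hit into knockdown as planned.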